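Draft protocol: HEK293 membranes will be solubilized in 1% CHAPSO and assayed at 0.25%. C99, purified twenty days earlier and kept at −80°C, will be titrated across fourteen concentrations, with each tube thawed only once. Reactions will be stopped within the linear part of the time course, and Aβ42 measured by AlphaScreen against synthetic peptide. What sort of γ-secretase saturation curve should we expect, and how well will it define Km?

Comments: Repeated freezing and thawing is the obvious worry, but thawing each tube once disposes of it. What remains is the delay itself, during which a preservation step is trusted to hold everything still. Such steps can fail unnoticed, leaving less of the starting form and more of what follows it. Microbiologists find that sediment dosed with mercuric chloride sometimes continues converting labelled substrate to carbon dioxide, for reasons unknown.

Here the freezer takes the poison's place. Expect a convincing plateau, with a real risk of scatter, lags or steps beneath it, since these worsen beyond a week of storage. Aβ aggregates, perhaps including C99, probably capture both kinds of bead and make small yields look larger. This rests on one laboratory's observations, and nobody can say whether your Km would be high or low. Please revise as follows.

1. Purify C99 on the assay day, and add it to reactions as soon as it is neutralized and quantified.
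2. Read promptly, with C99 diluted below 5 nM and matched in the standards.
3. Make serial dilutions of real low-substrate reactions, because synthetic peptide cannot report this artifact.
4. Multiply each result by its dilution factor. Fit Km if the values agree within replicate error, and repeat with new C99 if no dilution range passes.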